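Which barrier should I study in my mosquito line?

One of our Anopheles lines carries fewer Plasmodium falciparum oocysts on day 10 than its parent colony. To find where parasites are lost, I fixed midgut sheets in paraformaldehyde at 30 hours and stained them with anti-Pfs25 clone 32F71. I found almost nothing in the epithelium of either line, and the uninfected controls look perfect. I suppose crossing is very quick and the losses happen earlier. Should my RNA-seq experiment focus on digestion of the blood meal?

Don't choose a target from those sheets. Your parent colony grows oocysts, so parasites crossed its epithelium, yet you barely saw any. Clone 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes. An altered epitope is the likely but unproven reason. Uninfected controls cannot expose this, because they are blank whether or not the antibody works.

Check by splitting known infected material and staining it with and without your fixation. Then measure three stages in both lines.

For bloodmeal ookinetes, air-dry homogenate on coated slides, fix for two minutes in ice-cold acetone and stain with 32F71.

For invasion, cut complete, oriented 2 µm series through blood-filled guts at 28–32 hours and stain with Giemsa. Follow each parasite across sections so it counts once, and score it as not yet entered, within the epithelium or already an oocyst.

For early oocysts, stain intact, unfixed guts with FITC-32F71 at 56–62 hours, without detergent.

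Compare these with day 10 counts from the same feeds, and aim your RNA-seq at the interval where the lines first diverge.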